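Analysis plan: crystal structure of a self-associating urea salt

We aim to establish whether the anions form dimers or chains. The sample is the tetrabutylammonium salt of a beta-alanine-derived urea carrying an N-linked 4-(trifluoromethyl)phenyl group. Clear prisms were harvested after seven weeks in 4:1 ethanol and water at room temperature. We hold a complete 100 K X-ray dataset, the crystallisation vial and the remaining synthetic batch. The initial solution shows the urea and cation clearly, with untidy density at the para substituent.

The substituent will be identified before any disorder is modelled. Prolonged standing in wet solvent can convert this kind of CF₃ into COOH, and restrained fluorines could mask a new hydrogen-bond donor that changes the assembly. Precedent is limited, so two independent checks will decide.

First, liquor, washed prisms and original batch will be compared by accurate-mass negative electrospray, looking for a species 23.998 Da below the parent.

Second, a difference map will be calculated without the terminal atoms. A planar carbon with two peaks roughly 123° apart will indicate carboxyl. Three peaks roughly 106° apart, or a continuous ring, will indicate CF₃.

A carboxyl group will be refined freely, with its proton assigned from the map, C–O lengths and O···O contacts of 2.5–2.7 Å. We will then recount cations, revise the formula and report a different compound. Two restrained CF₃ orientations will be used only with evidence of fluorine. Dimers or chains will be assigned once the model has flat residual density, reasonable displacement parameters, charge balance and the measured mass.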